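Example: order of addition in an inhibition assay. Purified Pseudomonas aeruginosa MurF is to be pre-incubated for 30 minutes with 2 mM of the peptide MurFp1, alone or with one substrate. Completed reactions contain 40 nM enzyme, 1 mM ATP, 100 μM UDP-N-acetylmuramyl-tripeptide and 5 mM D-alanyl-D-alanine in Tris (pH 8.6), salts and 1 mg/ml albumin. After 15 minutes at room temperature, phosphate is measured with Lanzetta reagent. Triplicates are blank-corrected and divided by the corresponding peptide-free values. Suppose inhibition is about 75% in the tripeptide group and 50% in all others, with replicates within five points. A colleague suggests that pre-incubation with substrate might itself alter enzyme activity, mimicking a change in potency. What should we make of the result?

I'll follow the phosphate, starting from ATP. MurF releases one phosphate for each D-alanyl-D-alanine joined to the tripeptide. With only one substrate present during pre-incubation, ligation cannot run, so no group gets a meaningful head start. Once completed, the reactions all have the same substrate concentrations and differ only in the enzyme's history.

That history could matter, as the colleague says, because a substrate might stabilise or impair MurF over 30 minutes. To turn 50% remaining activity into 25%, it would need a twofold effect. But each value is divided by its corresponding peptide-free reaction, which had the same pre-incubation with the same substrate. Any such factor appears in both numerator and denominator and cancels.

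Next the phosphate accumulates, up to about 100 μM, where the tripeptide runs out. Could that ceiling hide a difference between controls? Reaching it takes 2,500 turnovers per enzyme, or about three per second, which is feasible, so depletion could compress the percentages. To create this pattern, though, the enzyme's own substrate would have to destroy about half its activity while that control still ran nearly to completion. Substrates more often protect their enzymes, so I think this unlikely, and the raw control readings will show whether they are near the ceiling.

Finally, the phosphate becomes a coloured complex in acid. Some extra phosphate comes from ATP hydrolysis, and albumin or peptide could affect the colour. The blanks remove the ATP background, however, and every inhibited group contains the same peptide and albumin, so neither would single out the tripeptide group.

I would take the result as it stands. The 25-point gap is well beyond the replicate spread, and the matched controls answer the colleague's objection. Pre-incubation with the tripeptide strengthens inhibition by MurFp1 under these conditions. That fits the peptide acting more readily on tripeptide-bound MurF, although it does not establish the binding mechanism.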